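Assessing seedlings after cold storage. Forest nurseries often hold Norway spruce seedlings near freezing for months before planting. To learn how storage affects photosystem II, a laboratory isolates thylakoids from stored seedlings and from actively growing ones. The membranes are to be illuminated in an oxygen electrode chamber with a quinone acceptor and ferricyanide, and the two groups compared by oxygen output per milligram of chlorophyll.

Spruce thylakoids, like those of pine, consume oxygen in the light. Neither added acceptors nor dark subtraction can be relied on to remove this component. If cold strengthens it, as it does in pine, an assay in air will overstate storage damage.

The remedy is to withhold the oxygen that feeds it. The assay mixture is bubbled with nitrogen to a zero reading, the sample is added in darkness, and bubbling continues until zero is restored. The chamber is then sealed free of bubbles and promptly lit for one minute. The early, drift-corrected slope, normalised to chlorophyll, gives a net rate.

This procedure rests on limited experience with Scots pine, so its value for spruce must be checked by running aliquots from both groups with and without purging. Lower or reversed traces in air favour the purged assay.

Spruce thylakoids may also stick to the electrode membrane. If this prevents reliable readings, membrane-inlet mass spectrometry with 10% H₂¹⁸O separates production, mainly at mass 34, from consumption, mainly at mass 32.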